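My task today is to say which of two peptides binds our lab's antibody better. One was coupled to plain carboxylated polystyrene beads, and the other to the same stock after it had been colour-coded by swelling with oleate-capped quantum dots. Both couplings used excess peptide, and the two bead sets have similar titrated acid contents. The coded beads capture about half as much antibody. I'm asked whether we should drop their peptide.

I can't rank these yet, because the coded beads may simply carry less peptide. Dots lodge at the surface and can remove roughly two-thirds of coupling sites without lowering titration.

I'll check unconjugated portions of both sets by coupling saturating N-APPA with EDC/sulfo-NHS, washing, and cleaving with TCEP. Blank-corrected supernatant absorbance at 343 nm, in a 1 cm cell, gives nmol/mg as 125 × absorbance × pooled mL/bead mg.

That only caps peptide density. If capacities differ, I'll compare both peptides on one bead type before discarding either.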